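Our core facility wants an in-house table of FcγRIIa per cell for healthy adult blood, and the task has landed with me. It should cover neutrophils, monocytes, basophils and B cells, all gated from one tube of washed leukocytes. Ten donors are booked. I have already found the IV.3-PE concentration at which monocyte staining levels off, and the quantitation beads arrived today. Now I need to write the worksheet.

Monocytes alone would give me false confidence. Like neutrophils, they have far more IIa than IIb, so IV.3's binding to FcγRIIb at saturation hardly shows. The other two rows would suffer: basophils could be substantially overstated, and B cells would be credited with IIa on the strength of their IIb.

I could validate once and move on, but discovering the extra signal does not remove it from later donors. The worksheet will require 2B6 in all measurement tubes.

It will start with ice-cold cells in azide buffer and Human TruStain FcX. Next comes unlabeled 2B6, the aglycosylated N297Q form, at 10 µg/mL for approximately 15 minutes. With no wash between, saturating IV.3 and gating antibodies follow for approximately 20 minutes. After washing cold, I will calculate antibody-binding sites from that run's log-log bead curve, less the converted fluorescence-minus-one value.

Since reports from elsewhere are mixed, I want paired tubes lacking 2B6. I expect blocking to nearly erase B cell staining and leave monocytes alone. The basophil difference will tell me how much it matters here.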